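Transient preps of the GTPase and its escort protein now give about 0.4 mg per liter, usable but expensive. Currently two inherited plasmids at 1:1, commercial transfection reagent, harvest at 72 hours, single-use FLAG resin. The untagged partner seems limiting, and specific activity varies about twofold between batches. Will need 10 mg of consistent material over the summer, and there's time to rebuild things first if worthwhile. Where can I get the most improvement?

I'd rebuild for balanced expression, since limiting escort probably explains both the low yield and variable activity. You currently need 25 liters.

1. First, test GTPase:escort plasmid ratios of 1:1, 1:2 and 1:4, harvesting at 48, 72 and 96 hours. Compare purified complex and activity.
2. Put both genes in one vector with separate promoters, favoring the escort. Swap FLAG for Twin-Strep, whose resin regenerates, keeping any prenylated C terminus free. Replace inherited bases before the escort's ATG with a Kozak element, keeping its second residue. Leftovers may shift initiation to an early internal methionine, giving a shortened escort that still copurifies.
3. Switch to PEI, starting at 1 mg DNA and 3 mg PEI per liter.
4. Add size exclusion to remove free GTPase, and standardize nucleotide loading and magnesium.

If yield stays below about 2 mg per liter, try BacMam or an inducible stable pool, allowing four to six weeks. Pool the final preps and freeze single-use aliquots.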